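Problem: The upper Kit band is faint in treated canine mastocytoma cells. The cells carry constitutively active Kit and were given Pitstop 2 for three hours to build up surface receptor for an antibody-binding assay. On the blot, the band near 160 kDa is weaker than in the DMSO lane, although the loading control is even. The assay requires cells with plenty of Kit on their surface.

The receptor has probably been degraded. Closing clathrin pits appears to divert mutant Kit into filipin-sensitive uptake, which depletes it within about three hours.

Add 50 µM Pitstop 2 and 1 µg/mL fresh filipin together for three hours at 37 °C. Accept the cells only if Kit stains at the plasma membrane and its 160 kDa band, divided by the loading control, stays near the vehicle value.

Evidence for this remedy is thin and varies between labs, so first compare vehicle, each drug and both in your dog cells.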